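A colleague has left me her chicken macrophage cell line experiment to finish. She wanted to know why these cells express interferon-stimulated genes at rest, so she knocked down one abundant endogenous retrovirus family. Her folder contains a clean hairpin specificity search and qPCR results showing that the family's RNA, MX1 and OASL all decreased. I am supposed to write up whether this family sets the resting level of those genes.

What happened to the other retroviral families? If their promoters depend on interferon, they could have dropped without matching any hairpin, and her search would still look clean. I do not know whether this happens in chicken cells, so it needs a plate.

I will pick roughly five expressed families, deliberately including distant relatives, and confirm that their primers miss her target. With no-reverse-transcriptase controls alongside, I will compute reference-normalized 2^(−ΔΔCt) for each hairpin versus the non-targeting control. If several families dropped, the write-up will link the phenotype to that broader loss.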